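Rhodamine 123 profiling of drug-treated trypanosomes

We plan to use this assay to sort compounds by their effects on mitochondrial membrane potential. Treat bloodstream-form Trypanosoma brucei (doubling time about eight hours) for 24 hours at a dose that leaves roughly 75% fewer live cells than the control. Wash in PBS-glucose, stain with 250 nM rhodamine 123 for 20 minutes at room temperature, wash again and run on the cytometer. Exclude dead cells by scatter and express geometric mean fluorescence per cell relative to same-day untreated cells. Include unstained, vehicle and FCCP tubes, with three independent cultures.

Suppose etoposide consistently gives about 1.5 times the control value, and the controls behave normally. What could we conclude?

Let's follow the dye. It crosses the plasma membrane, then accumulates in the mitochondrion according to potential, while some stays in the cytosol or binds membranes. During washing, some leaks or is pumped out. With matched timing, we have little reason to expect those losses to differ by half. What remains could self-quench, but at 250 nM that would more likely compress a difference than create one. We then discard dead cells and record total fluorescence per surviving cell.

That total depends on how much mitochondrion each cell contains. Our 75% deficit could represent two missed doublings out of three. Etoposide damages DNA and blocks division while growth continues, so we expect larger cells with larger mitochondria. We need only 50% more mitochondrial volume to explain the whole signal, which is quite plausible here. Normal FCCP controls cannot exclude this, because the extra dye would still be potential-dependent.

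So we can conclude that survivors retain 1.5 times as much dye, most likely through enlargement, and we shouldn't classify etoposide as hyperpolarising. Let's compare fluorescence at matched forward scatter, subtract an FCCP-treated etoposide sample, and normalise to mitochondrial volume measured with a potential-independent marker. Only a remaining excess would support increased potential.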